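By the fourth day after a nearby vector injection, cerebellar interneurons making the calcium indicator D3cpv are bright enough to image. By the customary third week they may be dead, though the reason is unknown. Continuing an exposure past the point of sufficiency can cost the preparation it was meant to improve.

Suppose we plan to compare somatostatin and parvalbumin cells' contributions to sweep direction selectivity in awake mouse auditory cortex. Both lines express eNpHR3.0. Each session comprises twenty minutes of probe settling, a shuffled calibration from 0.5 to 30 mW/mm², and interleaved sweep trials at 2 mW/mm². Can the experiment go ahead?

Like the long wait, the calibration goes far beyond what measurement requires, and any harm comes first. Strong interneuron silencing can abolish sensory responses and leave cortex irreversibly bursty, affecting light-on and light-off trials alike. Both cell types might then appear irrelevant. No safe limit is established, and results with bright light differ between laboratories, so each preparation needs its own check.

Amend the plan by recording spontaneous and evoked activity before illumination. Present brief pulses in ascending order, without sound, and stop at the first clear rise in spontaneous firing. Accept 25–100%, and match the two lines on this rise, because matched brightness does not ensure matched suppression. After calibration and after the last sweep, verify that light-off rates, burstiness and responses remain as first recorded.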